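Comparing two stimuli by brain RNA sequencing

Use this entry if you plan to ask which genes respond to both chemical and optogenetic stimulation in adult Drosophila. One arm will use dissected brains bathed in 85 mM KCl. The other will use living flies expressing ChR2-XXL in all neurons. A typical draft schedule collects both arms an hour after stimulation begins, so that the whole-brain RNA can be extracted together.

1. Give the KCl arm 90 minutes, starting it half an hour earlier. At 60 minutes, stress genes dominate its response, and the activity markers hr38 and sr have only roughly doubled. Waiting nearly triples the number of induced genes and enlarges the changes.
2. Keep the optogenetic arm at 60 minutes, which is enough for this stimulus. Feed 0.4 mM all-trans-retinal food for one day in darkness, deliver 30 seconds of blue light in 5 ms pulses at 10 Hz, and return the flies to darkness for the hour. Keep unlit siblings as a baseline.
3. Pool 8–10 brains per condition, and give the KCl arm both freshly dissected and 90-minute saline controls. Fresh brains alone cannot distinguish potassium effects from incubation effects.
4. Expect unequal responses. Light raises hr38 roughly a hundredfold and sr tenfold in living flies. Even at 90 minutes, KCl gives less, with a largely different gene list, so a mismatch need not mean a failed preparation.
5. Report shared genes as general activity responses, and retain the others as possible stimulus-specific responses.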